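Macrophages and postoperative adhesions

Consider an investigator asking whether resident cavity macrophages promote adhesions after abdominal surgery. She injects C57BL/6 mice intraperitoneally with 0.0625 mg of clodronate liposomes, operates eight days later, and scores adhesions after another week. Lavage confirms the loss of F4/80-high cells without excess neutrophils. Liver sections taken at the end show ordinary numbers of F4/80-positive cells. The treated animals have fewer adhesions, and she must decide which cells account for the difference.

A small dose limits inflammation but still reaches the blood, removing most Kupffer cells within a day. Omental macrophages may decline too. Monocytes refill the liver and express F4/80, so normal sections cannot establish that it was spared.

She should compare lavage, liver and omentum with controls at 24 hours, surgery and scoring. Kupffer cells are gated as F4/80-high and CD11b-intermediate, and only then assessed for TIM4. Normal numbers with fewer TIM4-positive cells reveal replacement. Without independent evidence, such as rescue by purified cavity macrophages, the result reflects depletion across several tissues.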